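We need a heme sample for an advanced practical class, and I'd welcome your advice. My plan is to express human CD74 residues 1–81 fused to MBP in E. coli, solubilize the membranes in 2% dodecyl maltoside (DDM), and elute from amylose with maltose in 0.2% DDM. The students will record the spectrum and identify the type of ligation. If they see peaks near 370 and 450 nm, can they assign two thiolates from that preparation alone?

A Soret band split between about 370 and 450 nm is the signature of two cysteine thiolates. Purification can hide it: the transferrin receptor 1–100 fusion shows it with a Triton X-100 recipe but mostly loses it with a DDM recipe, which is why unfamiliar membrane fragments are prepared both ways. Your construct, however, is the CD74 1–81 fusion, which keeps the split in both, so adding Triton would give the same assignment. Make the DDM preparation, supply elution buffer as the blank, and have the students assign two thiolates to the purified protein.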